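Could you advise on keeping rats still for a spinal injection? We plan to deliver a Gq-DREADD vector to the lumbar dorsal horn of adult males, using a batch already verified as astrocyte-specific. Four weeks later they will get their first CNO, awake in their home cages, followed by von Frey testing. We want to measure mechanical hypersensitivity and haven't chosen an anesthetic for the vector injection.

Stray neuronal expression is the usual worry, but your batch verification covers that.

More interesting is that you will be treating a system while its normal inputs are shut off, which can hide any effect that relies on them. Cultured pigment cells, for instance, can ignore an extract until a hormone from their missing neighbors is supplied. With spinal astrocytes, early touch and movement appear to make activation strengthen nociceptive synapses, which otherwise weaken, so CNO given under anesthesia can leave no later hypersensitivity.

That requires activation to coincide with the quiet period. Your surgery only delivers a gene, and the receptor first meets its drug a month later in a moving animal.

Use ordinary isoflurane anesthesia with your approved surgical analgesia. Let the rats recover, take baselines, and give CNO as planned.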